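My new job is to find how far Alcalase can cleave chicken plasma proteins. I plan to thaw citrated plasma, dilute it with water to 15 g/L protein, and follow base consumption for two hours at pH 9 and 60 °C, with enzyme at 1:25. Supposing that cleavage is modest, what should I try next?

I am measuring out protein, but pouring in the liquid that it came in as well. When that liquid hampers an enzyme, the shortfall gets blamed on the material. In Nanopore sequencing, pipetting extra DNA extract can reportedly give a worse library, because its elution buffer inhibits the preparation.

My equivalent of that buffer is the plasma's salts, anticoagulant and other small molecules. If they interfere, I will write off digestible proteins as resistant. Sequencers can use less extract and add water, but I doubt that would suffice here. In citrated bovine plasma, dialysable components remove about a third of the measured hydrolysis even at 5 g/L.

For chicken this is only a suspicion, so I will test it. I will dialyse half the batch cold across a 14 kDa membrane until the outside water stays near 1 µS/cm, then remeasure protein before calculating dilutions and doses. Both halves will be digested at 5 and 20 g/L. If small solutes are the obstacle, the dialysed half should come out higher.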